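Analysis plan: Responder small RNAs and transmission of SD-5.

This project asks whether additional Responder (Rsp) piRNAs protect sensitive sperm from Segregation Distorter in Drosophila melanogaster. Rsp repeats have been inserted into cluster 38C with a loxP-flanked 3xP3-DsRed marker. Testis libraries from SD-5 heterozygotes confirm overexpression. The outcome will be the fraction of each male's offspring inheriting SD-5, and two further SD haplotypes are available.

Scoring only DsRed-positive males could wrongly declare the RNAs irrelevant. A strong promoter within the cluster may mask their activity despite verified overexpression. Support for this is limited to one construct, so we will check directly.

**Primary comparison.** We will excise DsRed with Cre, cross Cre away, and establish by PCR that only the marker was lost. Inference will rest on this allele, compared with background-matched parental, marked and marker-free empty insertion chromosomes. Sequencing of each genotype will cover Rsp and host cluster RNAs.

**Outcome.** For at least ten males per genotype, we will calculate D/(D + wN), where D and N count driver and non-driver offspring and w is their ratio from heterozygous mothers.

**Corroboration.** We will try raising native Rsp RNAs through Kipferl knockout, admitting the result only if replicated testis sequencing shows increased small RNAs in the assayed genotype. Because other repeats also respond, it cannot stand alone.

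**Interpretation.** Each haplotype will be checked for Rsp RNA depletion against a copy-matched non-driver. Corroborated suppression appearing only after excision will indicate probable masking. A marker-free null despite overexpression will apply only to that dose and haplotype.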